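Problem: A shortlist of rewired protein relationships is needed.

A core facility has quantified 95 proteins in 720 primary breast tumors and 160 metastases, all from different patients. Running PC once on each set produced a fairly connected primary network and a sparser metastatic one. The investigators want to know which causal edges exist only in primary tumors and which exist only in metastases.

Bootstrap both sets at full size to find primary-only edges, and cut the primary set to 160 only when looking for metastasis-only edges.

The two existing graphs mislead partly because 720 samples expose weak shared edges that 160 cannot. Equalizing sizes throughout would suppress those false differences, but it would also hide real primary-only edges, which is usually the greater loss. In the opposite direction, matching tends to lower the frequency being subtracted while leaving detection in metastases intact, so AUROC generally holds or rises.

1. Draw 160 metastases with replacement, fit a network, and repeat many times. Call the fraction of fits containing an edge M.
2. Do likewise with draws of 720 primary tumors, with replacement, to obtain P720.
3. Repeatedly draw 160 primary tumors without replacement and refit to obtain P160.
4. Rank primary-only edges by P720 − M.
5. Rank metastasis-only edges by M − P160. If precision matters most, also try M − P720, since neither scheme always gives the better precision-recall area.
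6. Simulate network pairs with 720 and 160 observations and plausible densities, effect sizes and distributions. Calculate AUROC and precision-recall area in each direction, for both adjacencies and oriented edges.
7. Use those simulations to set cutoffs, for example by maximizing F1, and to choose the algorithm. At default settings PC usually does at least as well as FGES, although it may not finish with around 1,500 variables or more.
8. If more tissue can be collected, add metastases first.

The scores are heuristic, and some weak shared edges may remain high on the primary-only list. Expect poorer performance with few samples per protein. This advice rests mostly on sparse linear Gaussian networks of about 100 variables, with size ratios up to ten. It is untested for hidden confounding, changes in edge strength and subsampling both sets.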